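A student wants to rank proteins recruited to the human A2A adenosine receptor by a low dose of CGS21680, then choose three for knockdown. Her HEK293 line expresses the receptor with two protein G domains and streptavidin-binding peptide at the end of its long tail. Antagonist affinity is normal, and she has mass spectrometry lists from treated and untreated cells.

**Can she choose targets yet?**

She cannot. This C-terminal cassette cuts agonist potency for cAMP roughly 20-fold, so her dose may barely trigger signalling.

**Why are the long tail and normal binding insufficient reassurance?**

Neither demonstrates coupling to Gs, which the cassette probably hinders.

**What should she do first?**

She should move the cassette to the N-terminus, which tolerates it despite being short and lacking a signal peptide. Before repeating the purification, she should confirm that full cAMP curves match untagged receptor in EC50 and maximum at similar expression.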